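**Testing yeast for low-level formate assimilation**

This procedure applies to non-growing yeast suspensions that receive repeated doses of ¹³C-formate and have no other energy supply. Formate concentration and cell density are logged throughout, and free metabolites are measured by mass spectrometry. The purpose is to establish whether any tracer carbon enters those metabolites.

1. **Take cells at roughly 24 hours.** Waiting three days can weaken labelling despite continued dosing, probably because energy runs short and unlabelled biomass carbon enters the pools.
2. **Track uptake between doses.** Divide the concentration consumed by time and cell density. Sample at once if uptake slows markedly, since assimilation may be stalling.
3. **Compare M+0 fractions with unlabelled cultures.** Only a decrease beyond error and replicate variation indicates labelling.
4. **Keep one culture for later sampling.** The recommended time is provisional, so check the decline in your own system.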